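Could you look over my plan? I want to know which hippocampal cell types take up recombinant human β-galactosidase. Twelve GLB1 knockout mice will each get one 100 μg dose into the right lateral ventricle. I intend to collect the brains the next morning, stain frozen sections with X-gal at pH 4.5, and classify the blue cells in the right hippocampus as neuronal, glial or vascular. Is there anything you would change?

Move your collection to 48 hours. With this dose and stain, the injected-side hippocampus shows activity around vessel-like structures at 3 and 24 hours, while its neurons are unstained. At 48 hours the neurons stain. A next-morning harvest could therefore leave neurons off your list even though delivery worked.

That timing comes from images that were not quantified, with neurons recognized by shape and position, so test it before using your twelve mice.

1. Dose a few extra knockouts, and collect two or three at 24 hours and two or three at 48.
2. Stain them in one batch alongside wild-type and untreated knockout sections.
3. Include a neuronal marker such as NeuN, since your question depends on cell identity.

If wild-type tissue turns blue but dosed brains are entirely blank, check the cannula and enzyme. If both times show only vessels, try 72 to 96 hours, though waiting longer is not known to help. If neurons are already blue at 24 hours, keep your schedule. If they appear only at 48, classify your cell types at 48 hours.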